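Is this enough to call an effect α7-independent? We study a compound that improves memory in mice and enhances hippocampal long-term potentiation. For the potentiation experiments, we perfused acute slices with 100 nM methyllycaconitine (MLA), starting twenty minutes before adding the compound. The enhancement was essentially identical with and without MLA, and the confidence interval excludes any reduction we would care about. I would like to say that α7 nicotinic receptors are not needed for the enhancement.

Yes, that is a reasonable reading, and your design is the standard one.

The time to distrust a negative MLA result is when the drug was given systemically and the receptors of interest sit in the brain. So little may get in that most α7 remains available, and an agonist can carry on working. How much this matters is unsettled, as some groups do see blockade after injection. Anyone using that route should measure brain occupancy themselves and select a blocker that approaches saturation, for example NS-6740.

You perfused MLA over slices, so there was no blood-brain barrier between drug and receptor. MLA blocks α7 at low nanomolar concentrations, and twenty minutes at 100 nM is a conventional treatment. You need neither another antagonist nor a binding assay.

Go ahead and report the enhancement under both conditions, the interval on the difference, and your usual vehicle and MLA-only controls. You can write that the enhancement was insensitive to MLA, indicating that it does not require α7 activation in this preparation. Keep the claim to potentiation, since that is what you tested.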